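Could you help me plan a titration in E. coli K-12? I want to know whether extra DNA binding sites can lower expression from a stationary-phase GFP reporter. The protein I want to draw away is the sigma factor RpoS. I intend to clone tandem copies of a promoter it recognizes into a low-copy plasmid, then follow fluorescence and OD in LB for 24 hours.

Most people would start by repeating the whole promoter, and here that is the right choice. The reason to hesitate arises with TetR in E. coli, where bare operators make stronger decoys than intact promoters with the same operator count. Your protein is a sigma factor, however. As part of RNA polymerase holoenzyme, it binds the promoter itself, so stripping away the promoter elements would remove the site you want to supply.

1. Choose a well-characterized RpoS-dependent promoter and keep its recognition elements and their internal spacing intact in every repeat.

2. Separate the repeats with varied spacers to limit identical sequence. Add a terminator downstream so that transcription from the array does not run into the backbone.

3. Build several lengths on the same vector, so that you can see how the effect depends on dose. Estimate sites per cell as repeats × promoters per repeat × plasmid copy number. Twenty single promoters at ten plasmids per cell would supply about 200 sites.

4. Transform each into your reporter strain. Use the empty vector as the zero-decoy control, because carrying a plasmid can alter both expression and growth.

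5. Grow replicate cultures from the same starting density and record fluorescence and OD as planned. Subtract the blanks and compare fluorescence per OD at equivalent times after entry into stationary phase, so that delayed growth is not mistaken for reduced expression.

6. Digest plasmid recovered after passaging to confirm its length, since repeats are occasionally lost. Look at single-cell fluorescence as well, to see whether the average represents the whole population.

Go ahead with the intact promoters, and keep the shortest array that lowers the reporter as far as you need.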